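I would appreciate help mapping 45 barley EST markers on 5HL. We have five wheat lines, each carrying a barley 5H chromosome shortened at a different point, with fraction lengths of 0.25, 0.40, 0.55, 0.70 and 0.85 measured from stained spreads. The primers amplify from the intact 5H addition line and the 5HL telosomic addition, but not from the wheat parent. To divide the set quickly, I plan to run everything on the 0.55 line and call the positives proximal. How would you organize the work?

Run every marker on all five lines before trusting any one breakpoint. Your spreads measure the shortened chromosome, but PCR also detects barley fragments surviving elsewhere. A distal marker on such a fragment would look proximal in every replicate, and your addition controls would not expose it. Wheat line 1AL6 is a precedent: it retains some markers missing from the nominally longer 1AL3. Whether any of your lines does this needs checking.

Include several known distal markers spread along 5HL, since one alone could miss a retained piece. Arrange the scores from shortest arm to longest and check that losses are nested. A marker absent at 0.70 must also be absent at 0.55, 0.40 and 0.25.

Repeat any exceptions. If one line reproducibly breaks the order for several markers, drop its breakpoint as a boundary and check its records for other aberrations. Should that be the 0.55 line, markers absent at 0.40 and present at 0.70 go into one 0.40–0.70 bin.

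Score the consistent lines normally, then look for broad agreement with a barley linkage map.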